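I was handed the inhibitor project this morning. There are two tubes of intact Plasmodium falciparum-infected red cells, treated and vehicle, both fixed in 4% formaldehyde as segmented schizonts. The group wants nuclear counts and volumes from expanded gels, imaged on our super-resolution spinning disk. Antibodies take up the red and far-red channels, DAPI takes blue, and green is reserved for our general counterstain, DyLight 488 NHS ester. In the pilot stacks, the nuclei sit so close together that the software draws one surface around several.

What I need is a boundary between neighbours, and the green channel can supply it if I choose the right diluent. My instinct is to keep BSA away from an amine-reactive dye. In plain PBS, though, this dye mainly shows protein-dense structures such as rhoptries and centriolar plaques. In 3% BSA/PBS, it outlines the red cell membrane, parasite plasma membrane and nuclear envelope. The BSA has to be in the dye solution itself, because blocking beforehand won't change the pattern.

Here is my order of work.

1. I'll anchor, embed, denature and expand as usual, measuring the expansion factor.
2. I'll return the gels to PBS, block for 30 minutes in 3% BSA, apply the primaries and wash.
3. I'll mix the ester at 10 µg/mL in 3% BSA/PBS with the secondaries and DAPI, then stain for 2.5 hours at room temperature, shaking gently in the dark.
4. After three 10-minute washes in PBS with Tween-20, I'll re-expand in water.
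5. I'll take slices every 0.2–0.3 µm, at a resolution comparable to Airyscan.
6. I'll subtract green from DAPI to sharpen the gaps, build surfaces with an automatic threshold, and look for merged or split nuclei.
7. I'll divide volumes by the expansion factor cubed, which is about 91 at 4.5-fold. They will still be DNA-based volumes.

The evidence is thin and the mechanism unknown, so I can't call this a lipid stain. Before using up the batch, I'll stain two pieces of one vehicle gel, one in each diluent. Single slices of the BSA piece should show a host outline, parasite edges and a rim on every nucleus. I'll judge edge contrast rather than brightness, and make sure subtraction leaves nuclear interiors intact. The diluent goes in every filename.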